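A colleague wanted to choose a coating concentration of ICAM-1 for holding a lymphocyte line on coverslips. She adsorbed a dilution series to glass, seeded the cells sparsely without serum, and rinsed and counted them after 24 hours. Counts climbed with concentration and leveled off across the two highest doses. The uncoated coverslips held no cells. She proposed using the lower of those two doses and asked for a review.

Ordinary coating can mislead when glass itself supports attachment, apparently through proteins that cells shed, and so hides the added molecule's effect. Measuring density dependence then calls for a polyethylene glycol background with oriented protein on anchors of known spacing. Here, however, the uncoated coverslips were empty after the full culture period, so there is no background to remove. Her reading stands, and she should use the lowest concentration on the plateau. Because background varies among labs and cultures, she should keep checking an uncoated coverslip in each run.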